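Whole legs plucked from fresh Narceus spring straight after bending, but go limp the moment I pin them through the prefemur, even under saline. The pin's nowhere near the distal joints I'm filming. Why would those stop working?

The pin is probably letting the pressure out. Millipede distal leg joints generally have flexors but no extensors, and seem to have little elastic recoil. The coxa can narrow enough at its base to hold haemolymph in a detached leg without any clot or tie, so bending itself probably pressurizes the fluid, which straightens the joints on release. The leg is one continuous fluid space, so a hole anywhere would vent every joint, and a saline bath wouldn't restore the pressure difference.

To check this in Narceus, hold a fresh leg without piercing it, confirm that it springs back, then prick the prefemur with a fine needle and withdraw it. If it goes limp, a leak is the likely cause, and cutting the coxa off another leg should also slow extension sharply. If it only fails with a pin in place, you're probably trapping a muscle or tendon that acts further down.

Either way, keep the coxa intact and mount the legs from the outside, with crossed pins over them in a silicone dish or a spot of cyanoacrylate gel on blotted cuticle. Avoid squeezing, which could itself raise the pressure. Record trial order, and seal or tie off the base if extension slows with repeated bends, which may mean leakage. If the results remain variable, seal a fine saline-filled capillary into the base and raise its reservoir gradually. Recovery of extension would support the hydraulic explanation and let you film at a known pressure.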